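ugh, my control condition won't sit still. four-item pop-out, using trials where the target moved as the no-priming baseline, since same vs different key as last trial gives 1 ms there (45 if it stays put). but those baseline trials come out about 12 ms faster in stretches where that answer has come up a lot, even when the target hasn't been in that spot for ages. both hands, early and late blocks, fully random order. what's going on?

You're most likely seeing response priming from older trials. It can look tied to location one trial back, yet reach other locations from two or more back. Random sequences contain plenty of lopsided stretches where this could build into a bias towards the common answer. Your 1 ms only tests the last trial, and even there a partial repetition cost could cancel a general benefit. So moved trials needn't be free of priming.

This delayed transfer isn't firmly established, so I'd check these in order:

1. Test for bias by predicting moved-trial RT from how often the current answer occurred two to ten trials back, controlling for the last trial's key and location history. Bias should also slow the rarer answer and pull errors towards the common one.

2. Give each lag its own weight, split by whether that trial's target was in the current spot. Transfer predicts a different-location benefit at older lags. Smoothly fading weights suggest an accumulating trace, while an effect confined to unbroken runs suggests streak expectancy, so add run length. Then compare models with no transfer, complete transfer and transfer that declines with distance.

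3. Check how you defined the stretches. Count only preceding trials, before exclusions, and rerun the analysis with RTs shuffled within person and condition, where the effect should vanish.

If it holds, keep the baseline, call it "location changed", and include recent answer frequency as a covariate. Your 44 ms interaction should barely move, since random ordering spreads the bias across both location conditions. Avoid forbidding streaks, which makes switches predictable. To learn whether the bias concerns the key or the reported feature, map two features onto each key next time.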